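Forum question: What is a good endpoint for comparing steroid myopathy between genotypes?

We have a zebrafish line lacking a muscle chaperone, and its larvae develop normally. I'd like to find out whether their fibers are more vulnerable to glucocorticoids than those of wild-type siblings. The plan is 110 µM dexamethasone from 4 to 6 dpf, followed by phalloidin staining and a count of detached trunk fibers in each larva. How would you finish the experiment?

Best answer: Two days of dexamethasone induces atrophy genes yet generally leaves phalloidin-stained fibers looking intact, so immediate fixation may give you nothing to count. A workable finish is one hour awake at 39 °C. Treated wild types then show mild detachment, and sirt1 mutants show more, though your line needs its own test.

For both genotypes, run drug and vehicle, each heated or left at 28.5 °C. Fix promptly and score blind. Whether swimming strain or heat itself does the damage is unsettled, so report susceptibility to detachment under heat challenge.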